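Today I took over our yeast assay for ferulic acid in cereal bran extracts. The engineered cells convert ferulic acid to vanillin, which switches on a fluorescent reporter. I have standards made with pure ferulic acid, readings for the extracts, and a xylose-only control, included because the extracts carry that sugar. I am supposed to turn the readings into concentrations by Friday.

What I lack is ferulic acid and xylose together. Even a blank xylose control cannot exclude amplification through altered uptake or metabolism. Quinate does this to benzoate-driven muconate sensing in *Corynebacterium glutamicum* ΔcatB, without becoming muconate. Whether my yeast does anything similar is unknown.

I will measure per-cell fluorescence in replicate cultures given nothing, unsaturating ferulic acid (A), xylose (B) and both. If E = (F_AB − F_B)/(F_A − F_none) clearly exceeds 1, my pure standards would inflate the concentrations. I would then recalibrate with xylose present and check against HPLC.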